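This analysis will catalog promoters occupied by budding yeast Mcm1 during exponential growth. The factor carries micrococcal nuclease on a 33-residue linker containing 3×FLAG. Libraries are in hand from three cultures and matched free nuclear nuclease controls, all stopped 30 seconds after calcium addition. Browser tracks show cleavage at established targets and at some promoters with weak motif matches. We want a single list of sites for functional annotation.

We will use standard peak calling and retain reproducible peaks regardless of motif strength. Poor-motif peaks need special suspicion when they emerge after many minutes of digestion, when they might reflect nonspecific cutting near occupied sites. These libraries were all stopped at 30 seconds, so there is no late class of peaks to set aside for separate validation.

1. We will count fragment ends at each base and multiply by the ratio of genome size to mapped fragments.
2. We will process the controls identically and subtract their signal.
3. We will verify that established targets are clearly enriched over random regions.
4. We will call peaks in each culture with one common threshold and keep those supported by replicates.
5. We will assign retained peaks to promoters, record motif scores as annotations, and test the associated genes for functional enrichment.

The fusion already has a suitable linker and cuts known targets, so no further constructs are planned. The catalog will report occupancy, with effects on transcription left for expression experiments.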